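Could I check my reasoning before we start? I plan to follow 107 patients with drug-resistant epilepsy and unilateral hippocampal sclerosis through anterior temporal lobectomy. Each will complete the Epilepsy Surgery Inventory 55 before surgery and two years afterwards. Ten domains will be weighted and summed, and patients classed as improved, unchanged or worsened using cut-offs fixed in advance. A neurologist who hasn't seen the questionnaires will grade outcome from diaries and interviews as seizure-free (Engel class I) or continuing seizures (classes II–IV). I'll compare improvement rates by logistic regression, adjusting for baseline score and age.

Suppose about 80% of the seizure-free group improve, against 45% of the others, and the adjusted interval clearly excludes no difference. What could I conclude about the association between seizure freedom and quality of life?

Let's put rough numbers on the board. If about two thirds reach Engel class I, we have 70 patients against 37, with about 56 and 17 improving. That is a gap of 35 percentage points, give or take 19, and an unadjusted odds ratio near 5, with an interval of roughly 2 to 12. With around 34 non-improvers, we can reasonably fit three predictors.

Now we might worry about auras, since Engel class I includes people who still have them. Suppose 15 of our 70 do, and we move them to the other group. If they improve at only 45%, the comparison sharpens to about 90% against 45%. If they improve at 80%, it becomes 80% against about 55%. To erase most of the gap, we would need nearly all of them to improve, outdoing people with no seizures at all, which is implausible. The definition therefore affects the size of the association but is unlikely to have created it, especially as the grader hasn't seen the questionnaires.

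We should also ask whether the scale runs out. Someone starting at 92 out of 100 cannot gain, say, ten points, while low scorers tend to drift upwards on retesting. To manufacture our gap, the ceiling would have to block over 40% of the continuing-seizure group while sparing the others. Surgical candidates generally have plenty of room to improve, and we are already adjusting for baseline score.

So we can conclude that, in patients like these, Engel class I outcome is substantially associated with improved quality of life at two years, after accounting for baseline score and age. We should report both percentages and the adjusted odds ratio with its interval, stating that class I allows auras. Improvement is about 1.8 times as common, although this design cannot establish how much of that is caused by seizure freedom itself.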